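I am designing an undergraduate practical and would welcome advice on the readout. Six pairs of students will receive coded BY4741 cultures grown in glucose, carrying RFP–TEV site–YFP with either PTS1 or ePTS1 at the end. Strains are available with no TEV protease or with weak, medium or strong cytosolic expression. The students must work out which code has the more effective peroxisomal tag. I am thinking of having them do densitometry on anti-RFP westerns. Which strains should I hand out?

Hand out the strong-protease strains and the ones without protease, and book a confocal. Densitometry would lead the class to call the tags equal, since their lysates give indistinguishable bands across protease levels. Under strong expression, however, ePTS1 yields around ten times the peroxisomal RFP enrichment of PTS1.

On the morning of the practical, dilute the overnights fiftyfold in uracil-free synthetic complete medium with 2% glucose, and give them six hours at 30 °C. Each pair should photograph live cells through the 100× objective, outline peroxisomes and cytosol, and divide the first region's mean red signal by the second's to get B.

They can then estimate how much reporter beat the protease with f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as 0.0085. A B of 3 would mean just 2.5% or so.

Explain that the protease-free cells are only controls, because even slow import can produce convincing dots. Give full marks for choosing the code with the greater B among the strong-protease cultures.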